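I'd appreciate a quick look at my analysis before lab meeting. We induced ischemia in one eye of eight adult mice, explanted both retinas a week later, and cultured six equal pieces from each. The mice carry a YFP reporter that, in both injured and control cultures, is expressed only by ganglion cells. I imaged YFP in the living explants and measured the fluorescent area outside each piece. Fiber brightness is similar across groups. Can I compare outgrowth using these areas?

Yes, you can. Area becomes misleading when the label is βIII-tubulin, because ischemia draws out extra Müller cells and astrocytes, some of which express it. That calls for counting GFAP-negative axons instead. Your signal comes only from ganglion cells, so migrating glia add nothing to it.

Keep one threshold for all images, and outline the explants without knowing which eye they came from. Average the outside area over each retina's attached pieces, then run a paired comparison across the eight mice. Present the difference, with its confidence interval, as ganglion cell outgrowth in culture.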